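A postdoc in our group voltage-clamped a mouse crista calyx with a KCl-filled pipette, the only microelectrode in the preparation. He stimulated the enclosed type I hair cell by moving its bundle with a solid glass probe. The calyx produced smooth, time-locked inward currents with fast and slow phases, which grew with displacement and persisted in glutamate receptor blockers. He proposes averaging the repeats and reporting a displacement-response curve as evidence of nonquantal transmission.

His plan is appropriate. Similar waveforms deserve suspicion in paired recordings where a K+-filled pipette is used to depolarize the hair cell. If that pipette loses its seal, each positive command can expel K+ onto the calyx and produce a convincing imitation of transmission. Those experiments need evidence, from the same sweeps, that the presynaptic electrode still records membrane capacitance and voltage-gated currents.

Here the stimulus comes from a solid probe. It contains no solution and passes no current, and there is no presynaptic seal to lose. The one pipette does contain potassium, but it sits on the calyx at a fixed command voltage, so it supplies no pulse of K+ timed to the stimulus.

He should apply his normal criteria for stable holding current, series resistance and freedom from movement artifacts. He can then subtract the baseline, average the repeats at each displacement, and plot early and late amplitudes. Smooth responses that persist under effective glutamate receptor block support the usual nonquantal interpretation, and I would go ahead with the figure.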